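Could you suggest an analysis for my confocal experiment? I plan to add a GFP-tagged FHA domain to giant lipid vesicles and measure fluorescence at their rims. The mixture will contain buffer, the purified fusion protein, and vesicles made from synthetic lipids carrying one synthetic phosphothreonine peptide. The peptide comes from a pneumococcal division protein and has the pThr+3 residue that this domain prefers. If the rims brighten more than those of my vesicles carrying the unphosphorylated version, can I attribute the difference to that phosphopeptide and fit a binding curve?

Yes, you can. Assigning an FHA signal from a motif becomes unsafe in living cells, where several phosphoproteins are available and recruitment depends on their concentration and accessibility as well as affinity. In pneumococcus, the OdhI FHA domain depends on a single substrate, and residues outside the motif contribute to its recruitment. Work of that kind calls for making each candidate non-phosphorylatable.

Your mixture contains exactly one phosphopeptide. There is no rival substrate to be more abundant or better exposed, no additional protein surface to favor another target, and no partner to act as a bridge.

Titrate the fusion protein, keeping it in excess over the available peptide, and let each sample equilibrate. Image the vesicles at their equators with fixed settings. At each concentration, subtract the rim intensity of your unphosphorylated vesicles from that of the phosphorylated ones. Fit the difference to F = Fmax × C / (Kd + C), where C is the free sensor concentration, and report the result as the apparent Kd for that membrane-bound phosphopeptide.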